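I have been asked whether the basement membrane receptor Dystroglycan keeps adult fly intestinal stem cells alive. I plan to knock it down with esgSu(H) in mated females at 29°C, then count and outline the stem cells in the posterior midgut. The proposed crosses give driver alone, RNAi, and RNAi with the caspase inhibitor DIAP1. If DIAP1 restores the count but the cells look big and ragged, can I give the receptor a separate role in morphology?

I couldn't with those three crosses. DIAP1 by itself enlarges these stem cells, and bigger cells have more convoluted outlines whether or not they express it. My rescue transgene could therefore supply the very appearance I would be blaming on receptor loss. That effect is known for one line, so I need to see what ours does.

I need a fourth cross, with our DIAP1 line and the same driver but no RNAi, age-matched, induced and imaged with the rest. If it has a higher share of large cells than driver alone, our baseline has moved. Only enlargement beyond this fourth group will support persistence. A tie would be inconclusive, because DIAP1 might have left the knockdown's enlargement in place or replaced it with its own.

For raggedness, I'll compare cells of similar area, and also show all cells, since selecting by size can discard real effects. I can read the count as usual provided DIAP1 alone leaves it unchanged. I'm setting up all four crosses together.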